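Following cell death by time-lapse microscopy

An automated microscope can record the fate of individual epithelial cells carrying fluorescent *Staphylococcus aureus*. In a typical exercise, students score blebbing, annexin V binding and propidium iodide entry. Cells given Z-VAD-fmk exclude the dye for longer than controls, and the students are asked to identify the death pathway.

Most people check that bacterial fluorescence is unchanged and conclude that caspases are responsible. However, Z-VAD-fmk also inhibits staphopain A, a bacterial protease that produces this same apoptotic appearance and is unnecessary for early growth. Film wild-type, protease-deficient and complemented infections with and without drug, continuing until mutant-infected cells die. If the drug still delays their death, it has another target. Otherwise, direct inhibition and downstream caspases both remain possible. Test caspase knockouts before naming the pathway, since the extent of staphopain inhibition inside cells is unknown.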